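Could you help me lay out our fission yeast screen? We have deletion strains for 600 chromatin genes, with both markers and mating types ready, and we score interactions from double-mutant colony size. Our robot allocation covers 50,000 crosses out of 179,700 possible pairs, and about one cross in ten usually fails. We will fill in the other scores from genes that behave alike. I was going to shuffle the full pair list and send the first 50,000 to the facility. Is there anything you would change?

I would spend most of those crosses on a random reference panel tested against every gene.

After failures, your coverage f is about 25%. To recognize that two genes behave alike, you need partners measured against both, and a shuffled list supplies only about Nf², or 38 for your N = 600. Giving every gene equally many crosses won't raise that average. Such thin overlap probably makes neighbor selection noisy. I would scatter at 60% coverage or above and favor a panel at 50% or below. The interval between is unsettled.

1. Set aside at least 2,000 crosses for validation.
2. Find the largest m for which m(600 − m) + m(m − 1)/2 fits within 48,000. That is 86, costing 47,859 crosses. Even after failures, two nonpanel genes will share about 70 partners.
3. Draw the 86 at random and cross each with all other genes, including fellow members. Spend the remaining 2,141 crosses on random pairs of nonpanel genes.
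4. Rank each gene's neighbors by Euclidean distance over shared partners, adjusting for their number by using the root mean squared difference.
5. For pair A–B, take A's scores with the five nearest neighbors of B measured against A, and the five corresponding scores for B. Add 25 scores between A's neighbors and B's neighbors, going down both rankings to skip gaps.
6. Train a linear regression on these 35 features using measured pairs, and predict the missing ones.
7. Correlate predictions with the validation scores, which must stay out of all distances, features and fitting. Cross-validating only panel pairs may misrepresent the unmeasured block.

Expect limited accuracy at this coverage, particularly for positive interactions and genes unlike any panel member. Experience with panels differs between labs, so if you can get a comparable dense map, mask it repeatedly to 25% coverage under both layouts before booking the robot.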